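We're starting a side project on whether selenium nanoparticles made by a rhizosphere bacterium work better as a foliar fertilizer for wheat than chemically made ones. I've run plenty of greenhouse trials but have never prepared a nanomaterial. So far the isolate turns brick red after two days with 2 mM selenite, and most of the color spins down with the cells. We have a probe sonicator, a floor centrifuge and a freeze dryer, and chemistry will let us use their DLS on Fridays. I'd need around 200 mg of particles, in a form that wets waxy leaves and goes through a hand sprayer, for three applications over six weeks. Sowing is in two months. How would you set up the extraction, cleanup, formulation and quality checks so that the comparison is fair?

I'd sonicate the cells, wash gently and keep the particles in suspension, since freeze drying can clump them permanently.

1. Pilot one liter now. At 2 mM you have at most 158 mg selenium per liter, so budget four to five liters for production.
2. Harvest, wash and treat with 1 mg/mL lysozyme. Sonicate on ice in pulses for 10 to 15 minutes, checking lysis microscopically.
3. Pellet at about 12,000 g for 20 minutes and wash three times in water. Triton or SDS washes can alter the natural coat and may clump the particles. This varies between preparations, so check DLS before and after if you use either. If debris persists, partition against octanol and wash thoroughly. Plate to check for survivors.
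4. Make the comparator from selenite and ascorbic acid (about 1:4 molar) with a stabilizer such as polysorbate, aiming for a similar size, and wash likewise.
5. Dose both by selenium measured by ICP, since dry weight includes biomass. Check dissolved selenium in an ultrafiltrate too.
6. Refrigerate the stocks. On spraying day, dilute to 10 to 20 mg selenium per liter in 0.05% Tween 20.
7. Run DLS the Friday before each application, including a sample sprayed through the nozzle. Aim for stable size and polydispersity below 0.3.

Include surfactant alone, selenite and an identically processed selenium-free culture as controls. Cover the soil while spraying to exclude root uptake, avoid breathing the mist, and collect selenium waste.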